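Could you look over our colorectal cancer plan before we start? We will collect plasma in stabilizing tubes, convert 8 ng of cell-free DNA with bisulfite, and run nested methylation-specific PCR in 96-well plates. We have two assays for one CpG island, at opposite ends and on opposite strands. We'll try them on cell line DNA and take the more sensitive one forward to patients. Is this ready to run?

You are letting one measurement speak for another where there is very little material to measure. When targets are rare and sit on separate molecules, a tube can contain one and lack the other, so two tests of the same property can succeed in different samples.

Your DNA is fragmented, and conversion makes each strand its own template. The assay you discard might therefore find patients whom the winner misses, and cell line DNA won't reproduce that situation. In low-input urine DNA, such pairs often detect substantially different patients, probably through sampling. For plasma, I can only suspect the same.

Please run both on a pilot set of real cases and controls, calling the island positive if either amplifies. If they detect a and b of N cases, independence predicts U = a + b − ab/N. Provisionally expect the better assay's count plus 0.7 of the gap up to U, a factor borrowed from limited urine evidence. Do this for controls too, since false positives accumulate. Then compare the observed combined counts with your forecasts, and drop an assay only if its extra cases don't justify its extra false alarms.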